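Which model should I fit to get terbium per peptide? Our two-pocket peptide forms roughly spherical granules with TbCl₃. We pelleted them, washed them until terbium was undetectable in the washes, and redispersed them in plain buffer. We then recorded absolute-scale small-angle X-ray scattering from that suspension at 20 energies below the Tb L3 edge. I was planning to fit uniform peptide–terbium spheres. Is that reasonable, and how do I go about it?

**Best answer:** Yes, uniform spheres suit your sample.

That model gets into trouble when granules are measured in excess lanthanide salt. They can accumulate salt that survives background subtraction, and crediting it to the peptide can inflate the ratio roughly tenfold. Such samples need a separate salt phase in the fit. You washed yours until no more terbium came out and measured them in plain buffer, so the remaining metal can be counted as bound.

1. Subtract the buffer. At each q, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R across your energies, where f′ and f″ are terbium's anomalous scattering corrections. This gives the nonresonant, cross and resonant terms. Confirm that I_R ≥ I_C²/I_S.

2. Describe the granules as spheres with lognormal radii, containing water and peptide·Tbₓ. Give the complex a mass density d and volume fraction φ.

3. Calculate its number density, n = φdN_A/M, from its formula mass M, and convert to Å⁻³. With Z electrons per formula, the contrast is Δρ = nZ − φ(0.334 e/Å³), and the terbium density is xn.

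4. Fit I_S = Δρ²P, I_C = Δρ(xn)P and I_R = (xn)²P together. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. Vary x, N, d, φ, the mean radius and the width.

5. Step through fixed values of x, refitting the rest and plotting chi-squared. Keep d and φ realistic, and report x with the range that those limits allow.

6. Make sure that x times the aggregated peptide concentration does not exceed the terbium supplied. Since scattering favors larger granules, also check an aliquot by ICP-OES for metal and ultraviolet absorbance for peptide.

A result a little above two would be believable, because spare carboxylates can also hold ions.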